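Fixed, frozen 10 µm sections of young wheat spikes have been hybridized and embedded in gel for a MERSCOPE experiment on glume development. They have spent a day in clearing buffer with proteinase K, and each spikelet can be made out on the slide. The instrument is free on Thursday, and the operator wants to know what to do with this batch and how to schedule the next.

Wheat inflorescence sections can produce good data without becoming transparent, probably because cell walls persist. Waiting for them to vanish wastes usable slides. End digestion after one day at 47 °C, and keep slides in enzyme-free clearing buffer at 37 °C for one to four days. For every batch, compare DAPI-channel autofluorescence at identical settings before and after a 3–8 hour photobleach in 70% ethanol, ahead of hybridization. Inspect again on the run day, adding 3 hours of bleaching if it is bright. Then stain, and load if background has declined and DAPI shows distinct nuclei.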